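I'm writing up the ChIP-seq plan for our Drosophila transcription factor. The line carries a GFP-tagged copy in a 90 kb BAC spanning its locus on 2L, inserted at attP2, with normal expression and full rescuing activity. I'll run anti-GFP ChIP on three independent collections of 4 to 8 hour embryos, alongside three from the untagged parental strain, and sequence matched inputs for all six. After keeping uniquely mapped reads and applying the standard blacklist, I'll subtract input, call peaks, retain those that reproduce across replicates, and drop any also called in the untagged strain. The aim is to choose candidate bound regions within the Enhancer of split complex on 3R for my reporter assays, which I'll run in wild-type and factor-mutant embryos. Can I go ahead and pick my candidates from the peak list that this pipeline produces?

The BAC gives your tagged line extra copies of 90 kb of sequence, and that is the first place I would look for an artifact. Reads from those copies will map back to the native locus, where they could resemble enrichment if the input correction is imperfect, and the untagged strain would not flag them. But that sequence is on 2L, and attP2 is on 3L. Neither changes the copy number of your region on 3R. Extra factor could also encourage binding at weak sites, though normal expression and full rescue make seriously distorted binding unlikely.

The Enhancer of split complex does contain related genes, so we should ask whether keeping only uniquely mapped reads will hide anything. These are old duplicates, and their regulatory sequences have diverged enough that I expect ordinary reads to map well. The short binding motifs they share will not make a whole read ambiguous.

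A more relevant risk is that open, heavily transcribed chromatin tends to turn up in immunoprecipitations regardless of the target, and this complex is active at 4 to 8 hours. Your untagged embryos go through the same antibody and beads at the same stage, so they should expose much of that background. The matched inputs account for uneven fragmentation, and three independent collections protect you against a peak produced by one odd batch.

Some surviving peaks could still reflect the factor being crosslinked at a busy enhancer that it does not regulate. That would matter if you were declaring functional targets from the list alone. You are using it to choose fragments, and comparing reporters in wild-type and mutant embryos will test whether their activity depends on the factor. A misleading peak costs you a construct, which is a reasonable price at this stage.

I am confident that the pipeline suits this purpose. Go ahead and pick your candidates from the list it produces.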